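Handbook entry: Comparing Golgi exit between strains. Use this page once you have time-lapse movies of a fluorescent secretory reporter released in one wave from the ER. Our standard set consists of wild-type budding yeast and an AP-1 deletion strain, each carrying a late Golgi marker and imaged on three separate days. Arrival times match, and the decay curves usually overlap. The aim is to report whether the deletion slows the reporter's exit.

1. Note the organism. In mammalian cells, microtubule-dependent tubules can drain unsorted cargo and hide an export defect, which calls for a nocodazole comparison. Budding yeast moves secretory carriers along actin cables, so that bypass is absent and the ordinary analysis applies.
2. Fit each decline from its peak to F(t) = A·exp(−t/τ) + C, because the rising phase mainly reflects arrival.
3. Calculate τ(deletion)/τ(wild type) for each day, since days are the independent replicates.
4. Report the ratio with its uncertainty. A value near one means the deletion does not detectably slow exit.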